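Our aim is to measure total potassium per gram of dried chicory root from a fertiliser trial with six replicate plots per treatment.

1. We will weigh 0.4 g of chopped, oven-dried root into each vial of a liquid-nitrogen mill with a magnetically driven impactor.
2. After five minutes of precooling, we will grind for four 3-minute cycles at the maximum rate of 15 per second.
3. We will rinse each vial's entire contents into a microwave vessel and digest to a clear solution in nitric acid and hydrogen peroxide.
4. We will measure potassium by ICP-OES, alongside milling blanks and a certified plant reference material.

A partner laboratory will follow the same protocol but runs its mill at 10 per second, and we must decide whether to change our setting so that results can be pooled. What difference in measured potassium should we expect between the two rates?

A slower impactor may leave coarser particles, so I am looking for a step at which particle size could change how much potassium reaches the instrument.

The root is weighed before milling, which fixes the denominator. Any moisture that condenses on the cold powder afterwards adds no potassium and does not alter that recorded mass. During grinding the vial is closed, and potassium cannot evaporate or break down. Even if one rate warms the sample slightly more, the same amount remains inside.

Next I consider the transfer. If the outline called for sieving or taking a scoop of powder, fineness could matter, because coarse and fine fractions might come from tissues with different potassium contents. Here the entire contents go into the digestion vessel. Finer powder may cling more to the walls and impactor, but the rinse carries it across, and the potassium that dissolves on contact travels with that same rinse. Variation among the original 0.4 g portions arises before milling, so it cannot depend on the rate.

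Harder grinding could also shed more material from the impactor and vial. I would expect that to be mostly iron, chromium or plastic, with negligible potassium beside the several milligrams likely in each sample. The milling blanks already check for such contamination.

That leaves digestion. Coarse pieces could release potassium more slowly in a brief, mild extraction, but microwave digestion in nitric acid and peroxide destroys the tissue, and plant potassium is readily soluble to begin with. Once both laboratories have a clear solution, the original particle size has no way to affect the ICP-OES reading. Their calibrations could still differ, but that is independent of milling, and the certified reference material is there to reveal it.

I therefore expect no meaningful difference in measured potassium between 10 and 15 impacts per second, beyond ordinary sampling and analytical scatter, and I am very confident of that. Keep your setting, let the partner laboratory keep theirs, and go ahead with pooling the results as planned.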